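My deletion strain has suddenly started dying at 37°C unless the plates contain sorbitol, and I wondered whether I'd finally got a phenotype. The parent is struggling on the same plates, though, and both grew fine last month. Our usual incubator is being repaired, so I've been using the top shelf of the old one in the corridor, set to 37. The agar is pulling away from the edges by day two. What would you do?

I'd suspect the incubator, and I wouldn't count this as a phenotype yet, since the parent is suffering too. That shelf is probably hotter than 37°C, and the shrinking agar shows that the plates are also drying out. Many lab strains struggle at 39 to 40°C, where sorbitol can help even wild type.

1. Measure the real temperature. Leave a trusted thermometer in a flask of water where your plates sat, with another on the middle shelf. Read them after a few hours and again the next morning, or borrow a logger to catch overnight swings.

2. Stop the drying. Use fresh plates of 25 to 30 ml, inverted in a loosely closed box with a damp paper towel, away from the fan and heater.

3. Repeat from the freezer stocks, since survivors on the stressed plates may carry suppressors. Spot tenfold dilutions of both strains side by side, starting at an OD600 of about 0.5, with and without 1 M sorbitol. Put one set at 30°C, one at a verified 37°C in a borrowed incubator, and one on the suspect shelf, and score at two and three days.

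If both strains grow at a true 37°C, the incubator was the cause. Borrow space until yours returns, or adjust the old one by the thermometer. If the parent still struggles, or looks poor at 30°C, try a fresh batch of medium.

There may still be something useful here if the deletion was clearly worse than the parent. Compare them at a measured 37, 38 and 39°C. A temperature at which the parent grows and the mutant reproducibly needs sorbitol would be a real phenotype, which you could confirm by putting the gene back on a plasmid.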